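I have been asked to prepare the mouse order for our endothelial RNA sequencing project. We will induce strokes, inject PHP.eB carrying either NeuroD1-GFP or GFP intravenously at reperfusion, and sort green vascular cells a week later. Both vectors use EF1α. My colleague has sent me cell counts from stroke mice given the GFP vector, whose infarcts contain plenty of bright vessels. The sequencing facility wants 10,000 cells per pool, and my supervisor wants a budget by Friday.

The order depends on the endothelial fraction under NeuroD1, and nobody here has measured it. PHP.eB enters through endothelium, which both stroke and cargo can change. Endothelium may supply about half the green cells with GFP alone, yet only about one in a hundred with NeuroD1. Borrowing my colleague's fraction could leave me roughly fiftyfold short.

I will budget for a pilot first.

1. I will give stroke mice the actual NeuroD1-GFP construct at our intended dose, route and time, alongside stroke and healthy GFP groups. NeuroD1 might alter cell identity, so I need independent lineage tracing too.
2. I will collect on day 3 to catch transient vascular and astrocytic expression, and on day 7, our endpoint.
3. I will stain GFP with CD31, NeuN, GFAP, Iba1, Olig2 and NeuroD1. I will add the capsid receptor Ly6A, although a change there would only be a correlation.
4. I will record densities and percentages separately for core, peri-infarct and contralateral tissue, since treatment may shrink the lesion.
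5. I will confirm each vector's yield by cytometry and calculate mice per pool = cells required / (green cells recovered per mouse × endothelial fraction). If recovery were 20,000 green cells per mouse, a fraction of 0.5 would require one mouse, while 0.01 would require fifty.
6. I will test GFP-negative endothelium for NeuroD1 RNA and vector genomes, because dark cells may still carry the cargo and respond to it.

Fifty mice per pool would be impractical, so I will also price sorting on CD31 regardless of GFP in both arms. Sequencing all green cells would not rescue us, because treatment would be confounded with cell type.

My 1% starting figure rests on thin evidence for one vector design. Friday's budget will stay provisional until our own counts replace it.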